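What else goes when one function is removed? Depleting the trafficking protein Sec22b is meant to cut one supply route in dendritic cells. It can also deplete endosomes needed for efficient antigen presentation, possibly by misrouting their cargo. When functions share machinery, an effect credited to one may belong to another.

**Worked case**

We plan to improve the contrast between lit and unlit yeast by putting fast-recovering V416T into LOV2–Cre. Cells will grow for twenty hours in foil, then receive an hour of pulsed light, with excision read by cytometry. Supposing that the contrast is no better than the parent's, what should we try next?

This plan also trusts an alteration to be selective. The mutation corresponds to the knockdown, recovery to the supply route, and the dark cage to the overlooked endosomes. If the cage weakens, excisions accumulate for twenty hours. Blaming insufficient speed would then send us after ever faster mutants.

Examine the unlit cultures first. Recovery mutations can increase a LOV2 fusion's dark activity, perhaps because the same residues stabilise its dark fold. Expect this, but verify it, as findings vary among laboratories. Screen several alternatives, including T418S, against the parent at matched growth times, recording dark and lit fractions separately. Reject leaky or unresponsive variants. Test survivors with varied dark gaps, since their deactivation may change far less than in isolated LOV2, and retain the parent unless one beats it.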